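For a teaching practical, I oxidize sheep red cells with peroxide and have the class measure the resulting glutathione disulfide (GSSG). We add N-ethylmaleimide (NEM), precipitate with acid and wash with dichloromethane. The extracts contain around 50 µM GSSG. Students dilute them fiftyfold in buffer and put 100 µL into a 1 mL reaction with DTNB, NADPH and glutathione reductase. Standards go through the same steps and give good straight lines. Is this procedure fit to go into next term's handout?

The customary dichloromethane wash removes NEM well, but it can also slow the reductase, probably through solvent left dissolved in the aqueous layer. When extract makes up around 30% of the reaction, expect to lose about half the rate. Such assays are better served by three five-volume octanol extractions, which preserve nearly all of it.

Your students dilute fiftyfold and then another tenfold in the cuvette, so the original extract is only 0.2% of the reaction. That carries in 150 times less solvent than the troublesome case, while still supplying about 100 nM GSSG. Your standards also share the treatment. There is no reason to change solvents, and the procedure can go into the handout.

Have the class keep their solutions at one temperature and record A412 for two minutes. They should subtract the blank slope, divide by the calibration slope and account for the dilutions, taking care not to count again any dilution already built into the standard curve. Check linearity as usual when you open a new enzyme lot.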